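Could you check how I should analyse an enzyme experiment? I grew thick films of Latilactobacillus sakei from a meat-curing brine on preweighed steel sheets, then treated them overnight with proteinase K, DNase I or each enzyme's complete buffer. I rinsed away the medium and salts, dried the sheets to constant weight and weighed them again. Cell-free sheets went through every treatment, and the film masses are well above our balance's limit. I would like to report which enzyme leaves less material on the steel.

You can use the usual percentage reduction. Trouble arises when crystal violet stands in for biomass, because a protease-treated film can stain more heavily, possibly by loosening while it stays attached. You weighed the dried material, and a looser arrangement of the same material weighs the same, so that concern does not apply.

1. Subtract each sheet's initial weight from its final weight, then subtract the mean change in the corresponding cell-free sheets.

2. Divide by the exposed area if the sheets differ in size.

3. For each independent culture, calculate percentage reduction = 100 × (1 − treated film mass / matching buffer control film mass).

4. Report the mean and confidence interval for each enzyme, and compare the enzymes with the results paired by culture. Show the remaining masses too, in case the buffers themselves differ.

The lower corrected mass identifies the treatment that leaves less material, and the percentage reduction shows the enzyme's contribution beyond its buffer. State the doses and exposure time, since your ranking applies to those conditions.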